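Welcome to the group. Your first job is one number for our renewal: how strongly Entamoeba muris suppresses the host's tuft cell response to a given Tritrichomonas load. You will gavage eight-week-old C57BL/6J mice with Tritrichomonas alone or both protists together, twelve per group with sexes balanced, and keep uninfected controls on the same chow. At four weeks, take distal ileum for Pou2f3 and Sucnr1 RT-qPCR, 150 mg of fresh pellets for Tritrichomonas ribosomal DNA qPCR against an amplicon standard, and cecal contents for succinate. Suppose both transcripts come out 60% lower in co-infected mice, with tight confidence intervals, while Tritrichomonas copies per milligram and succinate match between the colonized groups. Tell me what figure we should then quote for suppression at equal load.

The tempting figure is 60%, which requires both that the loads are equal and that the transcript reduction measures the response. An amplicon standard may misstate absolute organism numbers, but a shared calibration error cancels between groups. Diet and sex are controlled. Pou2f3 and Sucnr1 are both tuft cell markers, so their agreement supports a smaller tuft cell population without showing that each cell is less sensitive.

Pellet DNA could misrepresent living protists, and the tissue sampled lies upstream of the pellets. Can matching succinate vouch for the pellets? It could only if its concentration rose and fell with protist numbers. But the pool reflects bacterial production, bacterial consumption and host absorption as well, so equal concentrations need not mean equal populations. Neither measurement counts the resident protists, although the cecum, where both species live and might compete, is already being opened.

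Argument alone cannot say whether these proxies actually fail. The experimental evidence, though limited, suggests that they do: co-infection can reduce cecal Tritrichomonas without a detectable fall in either fecal copies or succinate. Ileal tuft transcripts follow the cecal burden despite lying upstream, whereas qPCR on ileal contents often fails or scatters widely. A smaller cecal population is thus the leading explanation for the drop, though untested in these animals.

The renewal should quote no equal-load figure from the planned measurements. Run the Tritrichomonas qPCR on about 150 mg of each mouse's cecal contents, then compare expression above the uninfected baseline at matched cecal burden. Only a difference that survives this comparison can be offered as suppression, and there may be none. Until then, the defensible wording is “60% lower ileal tuft cell marker expression despite similar fecal shedding.”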